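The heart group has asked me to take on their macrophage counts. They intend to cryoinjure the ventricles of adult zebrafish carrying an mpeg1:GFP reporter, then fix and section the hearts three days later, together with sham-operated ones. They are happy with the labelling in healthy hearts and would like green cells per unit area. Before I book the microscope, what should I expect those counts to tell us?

I expect green cells at the wound, and they will do for showing that macrophage-lineage cells are there. Whether they give a complete count is a separate matter. In adult zebrafish retina, one to three days after ouabain, an mpeg1:mCherry line can miss macrophage-like cells even though it labels all the leukocytes in controls. That rests on visual evidence, with no known cause or size. I have a different organ, lesion and line, so here it is a risk to check. Good labelling in healthy hearts doesn't rule it out.

An L-plastin co-stain costs little, so I'll include it, borrowing the retinal recipe and checking that it works in heart.

1. I'll cut 5 µm cryosections, block for 30 minutes in 20% goat serum, and leave rabbit anti-zebrafish L-plastin on overnight at 1:10,000. Secondary follows at 1:200 for an hour, then DAPI.
2. In matched regions of three or four non-adjacent sections per heart, I'll count all nuclei surrounded by L-plastin, and only then note which are green. I'll record the size of the region too, since injury may change it.
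3. In about three injured and three sham fish at peak response, I'll divide GFP-negative L-plastin⁺ cells by all L-plastin⁺ cells. This comparison tells me the most.
4. If that fraction is small and similar in both groups, reporter counts will do. If it rises with injury, I'll try anti-GFP and accept the amplified signal only if it closes the gap.
5. On separate sections I'll run Mpx at 1:200 for neutrophils and H&E for morphology. I can't assume that neutrophils are as scarce here as in ouabain-treated retina, and they could account for some dark cells.

Unless GFP passes that check, I'll hand over L-plastin counts as leukocytes, and call them macrophages only to the extent that their appearance or mfap4 justifies it.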